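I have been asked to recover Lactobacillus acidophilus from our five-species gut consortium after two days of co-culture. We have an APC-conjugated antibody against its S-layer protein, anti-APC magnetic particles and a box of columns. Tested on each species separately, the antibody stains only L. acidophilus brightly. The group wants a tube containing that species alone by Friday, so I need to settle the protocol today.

Those separate stains cannot tell me whether neighbours stick to my target in co-culture. Any that do will be captured too, however specific the antibody, and will survive column washing. After binding antibody and beads, I will therefore wash away serum, which inhibits trypsin, and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C before loading the column. This can release attached species while sparing fluorescence and magnetic capture. The evidence is narrow, so I will compare recovery with an undigested aliquot, then plate and sequence both eluates.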